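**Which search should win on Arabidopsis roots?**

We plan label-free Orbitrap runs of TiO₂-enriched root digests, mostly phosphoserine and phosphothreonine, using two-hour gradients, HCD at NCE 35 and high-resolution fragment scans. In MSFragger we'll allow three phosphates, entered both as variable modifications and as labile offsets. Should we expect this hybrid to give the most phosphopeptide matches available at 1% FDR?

**Best answer**

You would be asking the software to look for a form of the molecule that the measurement largely destroys. Covering that form feels like free insurance, but its candidates bring little evidence of their own. They probably also offer more opportunities for chance matches, which would push up the score that real ones must reach. That explanation hasn't been tested.

Here the fragile form is the fragment with its phosphate still attached, and the variable modification generates candidates for every arrangement of it. I would therefore expect your count to fall short, leaving usable root spectra unassigned.

In human label-free data at NCE 35, searching phosphate only as labile offsets gives about 15% more matches than hybrid, which draws level only down at NCE 25. The chemistry should carry over to plants, though the margin may differ.

Remove phosphate from the variable modifications and keep labile offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. The summed offsets take care of multiply phosphorylated peptides. Enable delta mass localization, set the fragment remainder to −18.01056 and leave neutral loss removal on. Then search a few root runs both ways at 1% FDR to learn your own margin.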